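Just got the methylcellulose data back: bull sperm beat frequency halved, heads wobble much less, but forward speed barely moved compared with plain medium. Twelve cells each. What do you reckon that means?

That looks like the normal response of bull sperm to a viscous medium. The extra resistance slows the beat, but it also changes the stroke, so the head yaws less and more of the bending happens towards the end of the tail. Half the frequency at the same speed means they travel about twice as far per beat.

This is possible because the tail pushes against the same fluid that resists the head, so thicker fluid raises thrust as well as drag, and speed depends largely on the shape and rate of the beat. Methylcellulose can also be somewhat elastic, which may contribute, though these data can't separate that from viscosity or show that the cells use less energy.

Before writing it up, I'd do the following:

- Plot speed divided by frequency for each cell, and trace a few tails. I'd expect a shorter wavelength and smaller sideways excursions near the head.
- Measure frequency from the tail if you used head tracking, because weak wobble and changes in rolling can produce a factor of two error. About 200 frames/s is sufficient.
- Compare straight-line and curvilinear speeds. The latter should fall as the wobble disappears.
- Check that both groups were filmed at the same temperature and distance from the glass, and chosen the same way. Letting cells swim into methylcellulose selects the stronger ones.

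Twelve cells each is reasonable for spotting a halving in frequency, but could easily hide a 20% speed difference, so report that difference with a confidence interval. For the repeat, split samples from three bulls or ejaculates between the media and film about 30 cells per condition at 37 °C. Add an intermediate concentration to see whether distance per beat rises steadily, and record the methylcellulose grade, since percentage alone doesn't define viscosity. If you want to test elasticity, compare with Ficoll at matched viscosity, which is nearly Newtonian.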